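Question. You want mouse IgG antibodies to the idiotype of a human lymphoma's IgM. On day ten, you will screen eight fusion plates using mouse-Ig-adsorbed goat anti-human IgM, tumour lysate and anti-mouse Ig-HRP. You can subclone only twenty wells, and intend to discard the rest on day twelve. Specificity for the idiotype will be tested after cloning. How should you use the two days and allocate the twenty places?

Model answer. An irreversible choice rests on an assay whose bottom layer targets a close relative of something in the samples. Such a layer may retain the sample directly, bypassing the antigen, and a detector that sees both routes gives them the same colour.

In this screen, the coat may retain mouse IgM, probably because adsorption on mostly IgG leaves antibodies to shared μ epitopes. Ranking by absorbance could then fill the twenty places with irrelevant clones while useful ones are thrown away.

Despite the adsorption, a bright well may mean merely that the hybridoma makes IgM, so the schedule needs a second detector. Before day ten, test irrelevant mouse IgM and IgG with and without lysate. On day ten, add parallel plates developed with protein G-HRP, which does not detect IgM. Their coat must be F(ab')2, since protein G binds whole goat IgG. On day eleven, isotype the hits and retest them without lysate. On day twelve, give places first to lysate-dependent wells positive with both detectors, and then to lysate-dependent IgG wells that protein G missed.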